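A quick look at a stained fish retina can persuade you that the animal has poorer eyesight than it does. The eye's jelly tends to stick over the band where nerve cells are most crowded. Those cells stain faintly and go uncounted, probably turning a continuous band into apparent patches, while the retina's edges look perfectly normal.

Any method that works by soaking a specimen has this weakness. It can under-report whatever is covered, and success in the uncovered parts gives false reassurance.

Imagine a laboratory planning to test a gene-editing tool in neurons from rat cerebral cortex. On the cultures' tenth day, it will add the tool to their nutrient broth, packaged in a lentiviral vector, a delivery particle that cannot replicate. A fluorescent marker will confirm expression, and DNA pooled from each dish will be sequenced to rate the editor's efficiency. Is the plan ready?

This too is a soaking method, and it assumes that all the targets lie open. But maturing neurons make a jelly of their own, rich in the sugar polymer hyaluronan, whose mesh can be finer than the particle. Glowing cells would reassure in the way that the retina's edges do, while unreached neighbours added unedited DNA to the pool. The editor would get too low a score.

Vector alone misses neurons that could take it up, probably because of this mesh. It cannot be lifted off with forceps, but the enzyme hyaluronidase digests it. At 10–30 units per millilitre, the enzyme increases the share of neurons reached without detectably killing more, although ten times the upper dose kills most cells. The laboratory should dissolve it fresh, add it with the vector, and leave both for at least two days. A week after delivery, it should count marked neurons and dead cells in dishes given 0, 10 and 30 units per millilitre, and judge editing against the share of cells actually reached.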